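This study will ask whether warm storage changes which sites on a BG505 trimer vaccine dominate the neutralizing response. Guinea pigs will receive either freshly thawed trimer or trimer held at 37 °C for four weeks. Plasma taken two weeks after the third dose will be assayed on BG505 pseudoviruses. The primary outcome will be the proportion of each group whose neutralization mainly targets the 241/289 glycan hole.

Specificity will be judged across a mutant panel. The 289 knock-in, P291S, defeats some guinea pig C3/V4 antibodies as well as hole antibodies, so used alone it could make differently focused groups look identical.

We will assay duplicate dilution series on the parent, on S241N, P291S and T465N individually, and on mutants at 339, 363, 392, 357–360 and 396. Mutants with markedly shifted VRC01 sensitivity will be rechecked. Our working definition of loss is a titer reduction exceeding twofold.

Losses at 241 and 289 with most C3/V4 mutants spared will favor the hole. Reliance on glycans 339/392 will favor C3/V4, although plasmas that need 339 do not always need 392. Additional S241N loss will mark these as possibly mixed. Isolated losses at 357–360 or 396 will be called C3-region, because C3/465 responses share them. Neither P291S nor T465N alone will determine a category.

Since the 241 glycan also stops some fusion-peptide antibodies, we will compare storage groups using hole assignments supported by both the panel and electron microscopy.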